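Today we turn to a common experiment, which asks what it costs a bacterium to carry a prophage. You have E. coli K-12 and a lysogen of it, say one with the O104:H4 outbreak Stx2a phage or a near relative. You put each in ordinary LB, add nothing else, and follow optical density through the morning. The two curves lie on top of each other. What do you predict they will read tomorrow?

Most of you will say about the same, since spontaneous induction is supposed to be rare. For these phages, predict a crash. Expect the lysogen to peak around the start of stationary phase and sink to roughly 10-30% of the parent's final OD. The prophage apparently induces and lyses its host with no help from you. If you saw only tomorrow's reading, you would probably blame metabolism.

So record all 24 hours and calculate the fraction lost, one minus final OD over peak OD. Then run qPCR on the exponential starter and the final whole culture. For each, subtract the Ct of a chromosomal gene from that of a phage gene. The final difference minus the starter difference is ΔΔCt, and 2^(−ΔΔCt) is the fold rise in phage copies per chromosome. A large rise with falling OD supports induction. Repeat this in every medium.

The evidence is narrow and the trigger unknown. Lysogens of 933W, another Stx2a phage, can release no detectable phage uninduced. Identify your phage, then run a pilot curve and measure its uninduced release.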